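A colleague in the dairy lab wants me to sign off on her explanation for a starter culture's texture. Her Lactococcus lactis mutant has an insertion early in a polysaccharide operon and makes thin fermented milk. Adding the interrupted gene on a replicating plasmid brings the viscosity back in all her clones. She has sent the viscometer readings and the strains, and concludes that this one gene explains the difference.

Viscosity cannot tell me how many genes came back. Her plasmid might have crossed into the matching chromosomal sequence and switched on silenced genes further along, possibly in every clone. Evidence for that route is sparse, so I want a direct look.

I will measure viscosity and downstream RNA from the same fermentations of parent, mutant, empty-vector and rescued strains. I will also check the rescued clones by PCR for integration junctions and, with primers outside her insert, for repair. If the milk thickens while downstream genes stay silent, I can sign. If they are active again, she has only implicated the operon.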